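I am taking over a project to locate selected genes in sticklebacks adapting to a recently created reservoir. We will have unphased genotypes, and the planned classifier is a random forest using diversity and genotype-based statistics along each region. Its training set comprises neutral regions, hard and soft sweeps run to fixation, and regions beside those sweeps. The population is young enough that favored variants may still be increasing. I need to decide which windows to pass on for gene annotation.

Passing on only hard and soft calls assumes that the forest recognizes sweeps before they finish. Convolutional networks trained like this on simulated mosquitoes miss most centered partial hard sweeps, typically calling them linked and only occasionally soft. Such sweeps might mimic the margins of finished ones, or linked labels might be where any faint, unfamiliar signal ends up.

Outcomes already vary between laboratories, and I am using both a different classifier and unphased data. The test therefore matters more than anything else here.

First, I will simulate centered hard sweeps under the reservoir population's inferred history, a few hundred at each final frequency of 0.3, 0.6 and 0.9. Completed sweeps and neutral windows will be my controls. I will discard phase, process everything like the fish data, and count each label at each frequency.

Second, if partial sweeps often receive linked, neutral or soft labels, I will add partial hard and partial soft classes, each with its own linked class. All nine get 2,000 simulations carrying our missing-site masks and mispolarization rate. Final partial-sweep frequencies will span 0.20 to 0.99, and soft sweeps will start at up to 0.20.

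Third, I will use 11 subwindows, putting selection in the middle for target classes and in a random flanking subwindow for linked ones. Each statistic will be normalized across subwindows. Standard iHS and SAFE need haplotypes, so I can include them only if reliable phasing becomes available.

Finally, I will compare the forests on fresh simulations. In the mosquito setting, the additional classes can recover most partial hard sweeps at little cost, though my forest may gain less.

If the original forest passes the first test, I will keep it. Otherwise, I will annotate the new forest's partial and completed sweep calls, provided it detects more while holding false positives and original-class accuracy roughly steady.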